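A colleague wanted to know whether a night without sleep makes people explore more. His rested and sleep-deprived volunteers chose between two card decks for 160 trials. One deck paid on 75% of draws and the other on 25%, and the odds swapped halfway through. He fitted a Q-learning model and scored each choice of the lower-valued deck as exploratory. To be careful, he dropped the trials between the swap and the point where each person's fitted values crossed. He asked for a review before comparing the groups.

This score could rise without anyone exploring more. Once the values cross, the lower-valued deck is usually the old favourite, and the habit of picking it can outlast relearning by dozens of trials. His exclusion keeps exactly those trials.

He should identify each volunteer's favourite before the swap, then use pre-choice values to report two later rates with their denominators: choosing old when old is valued lower, and choosing new when new is valued lower. The second will rest on few trials. He should also score the plateau before the swap, where habit and value agree. General randomness should raise scores in both halves, whereas an excess confined to the old deck afterwards suggests habit or slow relearning.

Next he should refit with P(old) = logistic(βΔQ + κΔH), taking differences as old minus new. Each deck's trace H starts at zero and moves a fitted fraction toward 1 when chosen and toward 0 otherwise.

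These checks are not a validated correction. Unless they separate simulated habit-only and randomness-only groups on his schedule, he should report a "lower-value choice rate" with both readings.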